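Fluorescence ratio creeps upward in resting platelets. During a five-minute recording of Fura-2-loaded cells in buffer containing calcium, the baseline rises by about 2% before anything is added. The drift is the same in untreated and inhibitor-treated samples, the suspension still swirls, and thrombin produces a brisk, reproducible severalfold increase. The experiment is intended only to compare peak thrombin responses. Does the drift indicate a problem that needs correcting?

No. A 2% rise over five minutes is ordinary for Fura-2-loaded platelets and is negligible beside a severalfold thrombin response. It most likely reflects a little dye leaking into the calcium-containing buffer. It is the same in both groups, and the swirling and brisk responses indicate healthy cells.

Carry on with your comparison. Take the mean ratio over the 20 to 30 seconds before adding thrombin as each trace's baseline, and report the peak minus that value. Keep the interval between adding calcium and thrombin constant, and alternate the order of treated and untreated samples so that neither is consistently older. There is no need to fit out the drift or add probenecid, which can itself alter platelet responses.

It would only be worth revisiting if the drift became much steeper, began to differ between groups, or came with fading control responses. In that case, use a freshly washed batch.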